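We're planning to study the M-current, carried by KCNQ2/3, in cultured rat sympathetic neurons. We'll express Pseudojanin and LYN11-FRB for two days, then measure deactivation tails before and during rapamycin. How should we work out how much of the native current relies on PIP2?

Start with the untreated current. In HEK293 and CHO cells, those constructs nearly erase KCNQ1/KCNE1 current before rapamycin, which within-cell ratios miss. That isn't established for neuronal KCNQ2/3, and results vary by lab and channel, so test your neurons.

Compare active and phosphatase-dead constructs, both with anchor, matching dose and expression time. Patch by fluorescence, keep cells with tiny currents, and compare current divided by capacitance two minutes after break-in. If densities match, use your ratios. If active cells start lower, report that and apply the ratios only to the remaining M-current.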